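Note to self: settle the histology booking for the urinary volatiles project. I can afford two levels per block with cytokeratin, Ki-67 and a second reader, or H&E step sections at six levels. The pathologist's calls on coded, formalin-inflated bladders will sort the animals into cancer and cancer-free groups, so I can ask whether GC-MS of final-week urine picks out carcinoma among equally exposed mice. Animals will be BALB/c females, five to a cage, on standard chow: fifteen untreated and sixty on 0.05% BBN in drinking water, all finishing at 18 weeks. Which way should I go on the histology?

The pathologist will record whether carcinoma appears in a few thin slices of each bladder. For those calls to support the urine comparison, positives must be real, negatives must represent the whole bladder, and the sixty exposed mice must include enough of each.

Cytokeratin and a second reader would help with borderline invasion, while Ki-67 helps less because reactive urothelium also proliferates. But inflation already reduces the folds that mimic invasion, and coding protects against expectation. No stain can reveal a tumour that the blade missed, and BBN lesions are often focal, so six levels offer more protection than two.

But does a clear bladder mean a cancer-free mouse? With a recognised bladder carcinogen I would have assumed so, and nothing in my plan reveals otherwise. It has been found experimentally that BALB/c females on 0.05% BBN and standard chow can develop carcinoma mainly in the renal pelvis or ureter. By about 18 weeks, a large majority can have it there while few have bladder cancer, and some can die earlier. The evidence is limited and diet may alter the pattern, but my cancer-free group could consist largely of mice with tumours draining into their urine. Sectioning the upper tract would show this directly.

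I will book six-level H&E covering both renal pelves and both entire ureters as well as the bladder, including early deaths, and call a mouse cancer-free only when every site is clear. I will take ten exposed mice through first, with weekly weighing from the first month. Their results will tell me whether enough true negatives remain to justify the main cohort and the cost of its extra blocks.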